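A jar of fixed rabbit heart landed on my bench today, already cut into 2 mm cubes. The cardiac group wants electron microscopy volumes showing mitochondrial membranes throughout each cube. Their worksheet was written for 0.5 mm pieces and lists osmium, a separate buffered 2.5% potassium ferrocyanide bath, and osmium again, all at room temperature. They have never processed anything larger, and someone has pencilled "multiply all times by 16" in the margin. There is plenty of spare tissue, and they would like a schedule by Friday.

Multiplying everything could give me uneven staining that looks like a difference between mitochondria. The square law describes osmium penetration. Ferrocyanide can remove osmium, outermost first, and very long exposure can break tissue apart, although brief baths can leave gradients.

For 2 mm brain blocks, 17–22 hours followed by more osmium can work, but labs disagree about safety, and this is heart. I'll confirm full osmium penetration, try 1.5, 6, 12, 18 and 24 hours with identical later steps, and keep the shortest time whose electron micrographs show clear membranes at rim and centre.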